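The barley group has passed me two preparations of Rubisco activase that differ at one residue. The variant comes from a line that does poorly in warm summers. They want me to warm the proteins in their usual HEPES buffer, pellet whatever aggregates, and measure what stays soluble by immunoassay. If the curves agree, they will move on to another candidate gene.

Would agreement justify dropping the gene? The chloroplast stroma is thick with protein, and such crowding encourages damaged molecules to stick together. HEPES alone might let a weaker activase pass as normal. I need wild type and variant side by side in crowded medium too.

Adding three parts 40% (w/v) Ficoll 70 in their buffer to one part protein gets me to 30%, while parallel tubes receive plain buffer. I'll heat all four sets in triplicate for two hours across the transition, leaving controls at 4°C. Because Ficoll slows pelleting, I'll bring the cooled samples to one low Ficoll concentration before spinning.

For each set, I want the temperature at which half the cold control's signal remains. If the variant falls further below wild type in Ficoll than in buffer, and the confidence interval on that change excludes zero, their design would have understated the defect.

There is little precedent to say how likely this is. I'd follow up with other Ficoll concentrations, dextran and sucrose before blaming crowding itself.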